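Weak neutrophil activity in cattle blood is easily read as poor immunity. If the tube has been refrigerated all day, however, these white cells have already begun dying. A step intended to preserve a specimen may let it go on changing, and the result then partly records its storage.

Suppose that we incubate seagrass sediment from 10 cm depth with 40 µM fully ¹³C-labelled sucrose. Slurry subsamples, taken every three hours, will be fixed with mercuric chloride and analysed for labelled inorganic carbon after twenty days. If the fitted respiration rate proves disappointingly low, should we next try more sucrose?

Here too a preservative is trusted through a delay, during which any remaining activity converts starting material to product. Mercury takes the place of refrigeration, and even about 4 mM can fail. Early vials contain the most unused sucrose, so they can gain the most ¹³CO₂, flattening the slope. Active sediment would seem sluggish, and extra sucrose would give survivors more to respire.

Repeat at the same concentration, immediately freezing an unpoisoned 2 ml at −20 °C alongside every vial, from time zero onward. Measure the labelled sucrose in each.

For example, if 35 µM remains at three hours, then 5 µM has been consumed. With twelve carbons per molecule, this supplies at most 60 µM excess ¹³C. A vial reading 25 µM is plausible, whereas 110 µM is not. Exclude and report each vial above its limit by more than the combined measurement error, and recalculate the slope.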